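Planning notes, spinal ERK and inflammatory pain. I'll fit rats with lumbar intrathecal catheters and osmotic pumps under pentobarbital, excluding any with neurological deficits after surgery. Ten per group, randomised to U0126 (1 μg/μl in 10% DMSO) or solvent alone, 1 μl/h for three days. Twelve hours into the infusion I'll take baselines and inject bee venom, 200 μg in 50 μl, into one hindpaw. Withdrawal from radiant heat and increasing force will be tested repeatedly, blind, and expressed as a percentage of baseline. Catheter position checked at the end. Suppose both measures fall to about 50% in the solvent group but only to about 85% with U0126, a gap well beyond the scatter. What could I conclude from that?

Let's follow the rat. Its lumbar cord receives 1 μg of U0126 and 0.1 μl of DMSO hourly, diluted into circulating spinal fluid. The inhibitor is present when venom-driven input arrives, and delivery continues throughout testing.

Could the infusion simply dull withdrawal? Both groups receive the solvent, and we take baselines twelve hours in, so any steady drug effect is already included. To turn 50% into 85%, we would need a further 70% rise in latency and threshold, developing after baseline only with U0126. That is unlikely, since spinal MEK inhibition generally affects sensitisation far more than normal reflexes. Comparing raw baselines will also reveal any starting imbalance.

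Could U0126 act elsewhere? At 24 μg daily, a systemic effect on the paw is unlikely. It can also inhibit the related MEK5–ERK5 pathway, which limits claims of exclusivity, but MEK1/2 remains the likeliest target.

We can conclude that intrathecal U0126 substantially reduces venom-induced heat and mechanical hypersensitivity, cutting the fall from 50 to 15 percentage points, or by about 70%. That supports a role for spinal MEK–ERK signalling in its development. Because treatment began before the venom, we have shown prevention, and reversal of established hypersensitivity remains untested.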